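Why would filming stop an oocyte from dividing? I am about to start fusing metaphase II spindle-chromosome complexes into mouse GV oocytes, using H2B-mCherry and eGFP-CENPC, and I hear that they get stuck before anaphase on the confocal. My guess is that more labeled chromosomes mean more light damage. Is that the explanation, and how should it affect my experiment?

The effect is real, but your explanation is unproven. In confocal time-lapse recordings, the chromosomes of these oocytes line up on a shared spindle, and most cells go no further. Without imaging, that arrest doesn't appear. So something about the imaging procedure is required, and receiving the complex is insufficient by itself.

Your guess adds two separate claims. One is that light does the harm. It might, but time on a microscope also means time in a stage chamber, and which part of the procedure matters is unresolved. The other is that extra chromosomes increase sensitivity. That is possible too, although shams given only cytoplasm often fail when filmed, so imaging might harm all fused GV oocytes to a similar degree.

You can get a sound answer about division without knowing the mechanism. Prepare reporter-injected transfers and shams, and put some of each on the confocal while their siblings stay in the incubator. At the end of the run, count polar bodies in every group and use spreads to verify segregation. The two incubator groups tell you what the transfer itself does. The two filmed groups cannot do that alone, since equal exposure needn't mean equal harm.

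To test your sensitivity idea, take the fraction dividing unfilmed minus the fraction dividing filmed, separately for transfers and shams. Do this for several batches. Claim sensitization only if the drop is clearly and consistently larger for transfers. Even that outcome wouldn't identify light as the cause.

If you need movies of anaphase, begin by reducing illumination or improving the chamber, and see whether division returns to the level of the incubator siblings. If you only need orientation, stalled cells are informative: most transferred dyads on the spindle are bi-oriented.

For your first run, set up all four groups, take division rates from the unfilmed ones, and call the stall a failure under live imaging.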